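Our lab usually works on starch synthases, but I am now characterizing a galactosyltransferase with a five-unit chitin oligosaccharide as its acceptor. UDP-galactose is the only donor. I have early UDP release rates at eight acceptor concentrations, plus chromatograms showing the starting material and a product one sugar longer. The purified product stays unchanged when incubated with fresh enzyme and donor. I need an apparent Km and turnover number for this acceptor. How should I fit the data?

Fit the initial rates to the ordinary Michaelis–Menten equation, v = Vmax[S]/(Km + [S]), where [S] is the acceptor concentration.

Elongation data need more care when each product becomes another substrate. Barley granule-bound starch synthase, for instance, turns a seven-unit chain into one that reacts faster and may stay bound for further transfers. Nucleotide release cannot distinguish those effects, so establishing its mechanism takes long and short acceptors and a model built from their measured rates. Your purified product does not react again. There are no later additions to model, and each transfer uses one molecule of the original acceptor.

Subtract a blank without acceptor to allow for donor hydrolysis, and take slopes from the linear region, below about 10% consumption of either substrate. Fit them by nonlinear regression, checking that your concentrations bracket Km and that the residuals show no trend. Divide Vmax by the molar enzyme concentration to obtain the turnover number. Report both constants with confidence intervals, as apparent values at your UDP-galactose concentration.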